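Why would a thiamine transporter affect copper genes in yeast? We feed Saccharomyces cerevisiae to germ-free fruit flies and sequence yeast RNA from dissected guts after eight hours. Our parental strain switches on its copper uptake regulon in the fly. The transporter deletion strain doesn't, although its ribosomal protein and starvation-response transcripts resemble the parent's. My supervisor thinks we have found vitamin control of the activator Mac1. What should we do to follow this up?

A gene appears "down" whenever the parent raises it and the mutant stays put. That can reflect a specific signal, but it also happens if nutrient-deprived cells fall dormant before the cue arrives. Sequencing reports each message's share of the pool, so ordinary ribosomal and starvation profiles cannot distinguish these explanations.

Ask the yeast to switch on something irrelevant to copper. An estradiol-inducible GFP is one option, once both strains pass a test in culture. Always-on GFP would mislead you, because it lingers after synthesis ends. Give inducer or vehicle to separate flies soon after feeding and at eight hours, keeping the pulse as short as a clear parental signal allows. Counterstain all yeast, score the share brighter than the vehicle cutoff per replicate, and count colonies from matched guts.

If the parent doesn't light up, the assay is uninformative. Otherwise, live mutants that light up only early indicate quiescence, whereas a normal late signal supports studying Mac1 or gut location. The precedent is just one bacterium in cultured macrophages, so let this test decide whether it applies to yeast.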